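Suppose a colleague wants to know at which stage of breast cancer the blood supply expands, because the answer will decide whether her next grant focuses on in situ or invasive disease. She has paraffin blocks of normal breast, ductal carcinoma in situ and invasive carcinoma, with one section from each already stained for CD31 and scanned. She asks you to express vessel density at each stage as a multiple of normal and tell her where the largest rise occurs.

Notice that every number she wants is divided by the normal count, so that is where we begin. In sections, most capillaries in normal lobules can stain for CD36 without showing CD31 or von Willebrand factor. Carcinoma vessels are CD31-positive and largely lack CD36, while those around in situ lesions span both patterns. Her slides could therefore show a rise simply because vessels become easier to see. She needs to count validated vessels carrying either marker.

Have her stain fresh sections for CD36 and CD31 together, in separate channels, with vimentin to help exclude CD31-positive plasma cells. Controls without primary antibody set the thresholds. She should outline intralobular, interlobular and tumor stroma separately and choose fields by anatomy, since CD31 hotspots can bypass capillary beds. Adipocytes carry CD36, so she removes them by shape.

How does she know that a CD36-only structure is a vessel? In a pilot, she looks for red cells in single file, a laminin sheath and continuity with CD31-positive vessels. Then she counts each profile once, merging CD36-positive pericytes with their vessel. Density is the sum of CD36-only, CD31-only and double-positive vessels, divided by area. She reports each class's share as well, since phenotype can change while density stays constant.

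Now call the CD36-only share m, and calculate it for every stage. CD31 alone inflates a lesion-to-normal ratio by (1 − m in lesion) / (1 − m in normal). If she missed two-thirds of normal vessels and none in carcinoma, equal densities would look like a tripling.

That size is an extrapolation, and laboratories have had mixed results, so she must check the pattern in her own blocks. CD31 is often low rather than absent, so she should titrate it on lobular capillaries and repeat the analysis across plausible thresholds. Only then should she choose a stage for her grant.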